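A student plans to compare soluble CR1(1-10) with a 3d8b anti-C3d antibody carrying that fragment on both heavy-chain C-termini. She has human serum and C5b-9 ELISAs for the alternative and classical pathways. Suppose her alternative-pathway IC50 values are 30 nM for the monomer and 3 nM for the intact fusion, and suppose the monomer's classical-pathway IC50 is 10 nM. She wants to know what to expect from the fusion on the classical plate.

Question 1. What is the alternative-pathway gain, and does the number of units account for it?

Answer. The gain is 30 / 3, or tenfold per mole of intact protein, which is five times what counting units predicts. These fusions typically gain about 6- to 12-fold in that pathway in human serum.

Question 2. Should she predict a classical IC50 of 1 nM, or perhaps 5 nM?

Answer. She should rely on neither. Predicting 1 nM borrows the tenfold gain, which does not appear in the classical pathway, although the fusions inhibit it potently. Predicting 5 nM assumes an exact doubling, yet attachment site affects activity, particularly in this pathway.

Question 3. How should she obtain a usable figure?

Answer. She should titrate both proteins together on the classical plate under the same serum conditions, divide the monomer's molar IC50 by the fusion's, and compare the result with ten. If it differs, the first thing to try is keeping ten for alternative-pathway work and adopting the new ratio for classical-pathway work.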